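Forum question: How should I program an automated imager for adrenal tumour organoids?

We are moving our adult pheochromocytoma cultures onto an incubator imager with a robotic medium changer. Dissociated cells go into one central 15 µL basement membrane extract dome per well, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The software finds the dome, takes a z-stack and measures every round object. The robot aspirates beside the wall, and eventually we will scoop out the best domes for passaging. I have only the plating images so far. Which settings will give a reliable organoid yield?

Best answer: Turn off the dome finder and image the entire well. In these cultures, cells can crawl out of the matrix and form organoids outside it from about day 14. Cells remaining inside form a web around week three, which contracts into a dense cluster around week four. Your software could report that cluster as one giant organoid while the robot sucks up real ones it never photographed.

1. Program 4× tiles from wall to wall, with focal planes from the floor to the top of the dome. Scan at plating and weekly, save the original dome outline, and add 10× or 20× views wherever something grows.
2. Feed by hand. First look outside the dome and see whether organoids are attached or loose. Draw medium gently from a clear spot and inspect it before discarding it.
3. Set up three object classes: outside organoids, organoid-like structures inside, and dense clusters. Use one size threshold for every donor, exclude aggregates visible at plating, and review the classes by eye.
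4. Divide organoid counts by viable cells plated, stating location and culture day. Dense clusters contribute nothing to this yield.
5. To harvest, save the medium and rinse organoids off the surrounding floor before dissolving the dome. Give dense clusters their own labelled tube, since their role is unknown despite similar markers.
6. Scan the emptied well, and compare what you recovered with your last count.

Keep slow wells beyond six weeks, because first passage can take five to nine. To check tumour identity, compare an aliquot with the original tissue for synaptophysin, chromogranin A, SOX10 and nestin, expecting weaker chromaffin staining.

The evidence for this pattern is thin, and the handling steps are precautions. Nobody can give you a correction factor for cropped images, so narrow the field only if your own full scans justify it.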